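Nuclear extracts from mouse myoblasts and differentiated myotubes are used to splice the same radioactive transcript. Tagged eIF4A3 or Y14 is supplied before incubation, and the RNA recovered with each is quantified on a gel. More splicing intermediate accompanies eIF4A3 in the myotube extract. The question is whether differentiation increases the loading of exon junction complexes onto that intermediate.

Follow eIF4A3 through loading. First it associates with the spliceosome, and then it grips RNA and is latched by MAGOH–Y14. Gentle immunoprecipitation collects both stages, so extra signal need not mean extra loading.

Only the latched stage withstands 1% Empigen BB, even uncrosslinked, keeping Y14 indirectly tethered to RNA. It follows that binding and washing in this detergent isolates loading. Compare extracts under those conditions, calculating (bound signal − tag-only signal) ÷ input signal × input fraction loaded. This behaviour comes from human extracts, so first confirm that Y14 retains spliced mRNA in both mouse preparations.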